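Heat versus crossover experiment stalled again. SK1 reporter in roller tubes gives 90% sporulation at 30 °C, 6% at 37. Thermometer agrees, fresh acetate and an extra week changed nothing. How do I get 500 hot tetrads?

I'd switch to plates. The upper temperature limit depends on the culture method, and SK1 can sporulate well on agar at 37 °C while nearly failing in liquid.

Grow three independent colonies overnight in 5 mL YPD each at 30 °C. Pellet, resuspend in 450 µL water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Incubate at 37 for ten days, with your 30 °C controls on plates too, so only temperature differs. Scrape a quarter of the lawn into 1 mL water and count four-spored asci to check that your reporter strain responds. One good plate gives far more than 500.

If plates disappoint, split one preculture across 30, 33, 34 and 35 °C and take the warmest that gives a workable yield, say 30% or more. For liquid cultures, use flasks filled to a tenth of their volume and shaken hard, so oxygen isn't also limiting.

A pulse is another fallback, though it heats only part of meiosis. Start at 30, move to a 37 °C shaking water bath about two hours after transfer to acetate, and return to 30 after three or four hours. Use a synchronous YPA preculture, try a few windows, and check by DAPI that cells haven't already divided when the heat starts.

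The last resort for continuous 37 is brute force. If your 6% are four-spored, 500 tetrads means scanning roughly 8,000 to 10,000 cells, which is manageable with a fluorescent reporter. Those rare finishers may have unrepresentative crossover numbers, though.

Whichever you use, count dyads separately, confirm that each marker still scores 2:2, and report sporulation and spore viability beside each map distance.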